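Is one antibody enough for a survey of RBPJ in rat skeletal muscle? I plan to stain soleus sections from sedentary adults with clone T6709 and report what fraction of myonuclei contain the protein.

Your muscle is unstimulated, which matters with this clone. In resting adult mouse heart sections, T6709 shows almost nothing although RBPJ is present. After injury it stains strongly, while total-RBPJ staining barely shifts. Labs disagree in their results, and rat soleus might behave either way. Stain neighbouring sections with T6709 and a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal, including a no-primary slide and knockout tissue if obtainable. Count myonuclei with the total-RBPJ antibody unless T6709 also labels them clearly and specifically.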